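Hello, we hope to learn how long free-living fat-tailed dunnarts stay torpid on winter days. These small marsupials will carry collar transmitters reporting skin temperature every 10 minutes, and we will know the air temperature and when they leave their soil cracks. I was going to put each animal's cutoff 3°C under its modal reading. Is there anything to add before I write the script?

Add a plot of every animal, with air temperature and departures. In wild female little brown bats at a cool site, days of cold readings pull some individuals' cutoffs down, so cold periods count as normal. Dunnarts would be undercounted too if their records are similar, which your plots will help reveal. Mark the mode, pre-departure value and 80th percentile, remembering that even the percentile needs over about a fifth of readings to be warm. Anchor only on the animal's warm plateau, flag those without one, and report daily minimum skin temperature as well.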